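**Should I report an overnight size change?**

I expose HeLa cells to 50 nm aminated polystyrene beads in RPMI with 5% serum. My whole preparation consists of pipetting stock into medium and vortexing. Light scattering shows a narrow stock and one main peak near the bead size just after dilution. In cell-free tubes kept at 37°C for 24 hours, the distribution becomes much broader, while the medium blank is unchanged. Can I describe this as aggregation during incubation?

Yes, report it as aggregation during incubation, and keep your preparation as it is.

The time to doubt that reading is when aminated beads have been sonicated in serum-containing medium. Sonication can itself cluster them, even at settings that suit plain or carboxylated beads, and an unsonicated aliquot is then needed to separate handling from the effect of the medium. Your beads were only pipetted and vortexed, and they started out well dispersed. There is no sonication effect to rule out, and the stable blank argues against changes in the serum alone.

Give the size distribution and polydispersity index at both times, together with the bead concentration, temperature and mixing procedure. If you want to say how many beads remain single, check by electron microscopy. Scattering from small particles rises roughly with the sixth power of diameter, so a few clusters can dominate the signal.

Make each suspension just before dosing. When discussing your 24-hour results, explain that clusters formed over the exposure and may have changed delivery and uptake.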